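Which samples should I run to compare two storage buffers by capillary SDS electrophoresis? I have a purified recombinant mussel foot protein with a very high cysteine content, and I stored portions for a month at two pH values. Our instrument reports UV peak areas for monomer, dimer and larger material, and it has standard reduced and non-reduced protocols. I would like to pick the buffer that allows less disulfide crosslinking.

Run both through a matched reductant series. Like a gel, your capillary separates by size, so lightly and heavily crosslinked material can both appear entirely as oligomer. Complete reduction erases the distinction too. In between, subunits with fewer links should come free sooner.

Block free thiols with N-ethylmaleimide, then prepare SDS aliquots at 0, 1, 4, 10 and 30% final β-mercaptoethanol, holding concentration, heating and time until injection constant. Your standard reduced protocol may itself be only partial for this protein.

From corrected peak areas, calculate oligomer/(monomer + dimer + oligomer). Find a dose where your reference buffer gives substantial monomer and oligomer, then repeat there with independently stored preparations. If the non-reduced traces already show both, just use them.

This adaptation is untested. Check that the instrument tolerates these doses, run matching blanks, and watch total area, since very large material may go undetected. Oligomer should shrink with dose while the buffers keep their ranking. The sample that dissociates more readily is probably less crosslinked, although you haven't counted its bonds.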